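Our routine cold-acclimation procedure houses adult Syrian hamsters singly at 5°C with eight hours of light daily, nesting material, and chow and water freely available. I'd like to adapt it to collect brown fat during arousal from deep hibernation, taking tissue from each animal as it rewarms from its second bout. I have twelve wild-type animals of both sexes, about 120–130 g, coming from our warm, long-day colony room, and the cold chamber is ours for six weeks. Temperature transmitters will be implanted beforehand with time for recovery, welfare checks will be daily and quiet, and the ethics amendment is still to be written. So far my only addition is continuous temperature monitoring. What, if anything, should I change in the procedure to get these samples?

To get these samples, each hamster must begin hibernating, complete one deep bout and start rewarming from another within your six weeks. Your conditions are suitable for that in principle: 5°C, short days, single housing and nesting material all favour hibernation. Permitting hibernation does not ensure a prompt start, however, and your procedure supplies every feature of winter except scarcity. Since torpor is optional in this species, I would ask whether constant feeding removes a reason to enter it.

Physiology suggests that possibility without supplying a timetable. The result reported from experiment, which cannot be calculated from your details, is that well-fed hamsters often need some three months, while cold-acclimated ones usually begin about ten days after food is tapered. Sustained cycling is most dependable when they weigh 115–135 g at the start of the taper.

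I would therefore feed normally for the first three weeks at 5°C and reweigh the animals to confirm they remain in that range. Take away their hoards without disturbing the nests, and provide 10 g on day 21, 5 g on day 22 and 3 g daily from then on. Leave water unrestricted. Entry at about day 31 should allow a second arousal before day 42, although the margin is modest and the schedule is not widely validated. Your transmitters will reveal whether onset comes on time and signal each collection.

The amendment must authorise underfeeding in the cold and specify when excessive weight loss or an overlong bout requires warming and refeeding.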